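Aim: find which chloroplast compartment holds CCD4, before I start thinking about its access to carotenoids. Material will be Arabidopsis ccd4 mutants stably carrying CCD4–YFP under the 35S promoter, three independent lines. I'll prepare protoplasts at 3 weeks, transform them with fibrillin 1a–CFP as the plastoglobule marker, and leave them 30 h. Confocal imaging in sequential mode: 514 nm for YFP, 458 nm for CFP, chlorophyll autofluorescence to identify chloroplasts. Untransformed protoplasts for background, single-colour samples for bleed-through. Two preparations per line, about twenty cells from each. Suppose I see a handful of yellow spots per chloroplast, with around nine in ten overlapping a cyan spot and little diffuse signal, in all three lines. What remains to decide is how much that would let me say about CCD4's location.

The obvious reading is that CCD4 sits in plastoglobules. It forms discrete spots inside chloroplasts, and about nine in ten coincide with an established plastoglobule coat protein. Little diffuse signal argues against a large pool in the stroma or spread along the thylakoids, and an envelope protein would outline the organelle.

What could undo this is aggregation, since a YFP fusion driven by 35S might clump and give spots of its own. If I had only the yellow channel, I couldn't tell the two apart. But non-specific clumps have no reason to form where fibrillin 1a is, and a handful of spots covers so little of a chloroplast that chance overlap would be far below 90%. The clumps would have to capture the marker consistently, drawing it away from its normal lipid surface, in three independent lines that probably differ in expression. That is a strained explanation, and it would also be likely to change the cyan pattern from that seen in my marker-only samples. Sequential scanning and the single-colour controls cover the possibility of one fluorophore appearing in both channels.

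The obvious reading holds. I can say that CCD4–YFP localises predominantly to plastoglobules in Arabidopsis leaf protoplasts, reporting the overlap for each line, and take plastoglobules as the working location of CCD4 when considering which carotenoids it can reach.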